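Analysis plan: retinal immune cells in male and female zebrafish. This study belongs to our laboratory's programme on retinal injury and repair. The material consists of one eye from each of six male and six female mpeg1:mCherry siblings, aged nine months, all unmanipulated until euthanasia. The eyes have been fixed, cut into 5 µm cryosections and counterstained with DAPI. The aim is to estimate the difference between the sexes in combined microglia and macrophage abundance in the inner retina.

Cells will be identified by mCherry fluorescence. That criterion fails during the first days after a tissue-destroying lesion, when many macrophage-like cells are reporter-negative and counts must rest on L-plastin, with Mpx and H&E to confirm identity. The present animals received no lesion. In healthy adult retina the reporter marks essentially the whole leukocyte population, so direct counting is appropriate.

The analysis will proceed as follows.

1. A colleague will replace slide labels with random codes, which will remain sealed until scoring is finished.
2. Four non-adjacent sections near the optic nerve head will be selected from each eye. Damaged sections will be replaced before any cells are scored.
3. Both channels will be acquired at fixed exposure, with males and females mixed within each imaging session.
4. The counting region will extend from the base of the outer nuclear layer to the base of the ganglion cell layer. This also excludes the photoreceptors, whose red autofluorescence could be mistaken for signal.
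5. One cell will be recorded for each intact nucleus enclosed by mCherry-positive cytoplasm. Fragments without a nucleus will be ignored.
6. Abundance will be calculated as 100 × cells / retinal length in µm, with length traced along the outer nuclear layer's base.
7. Section values will be averaged within each animal, giving six observations per sex. Sections will not be treated as independent replicates.
8. The primary result will be the female mean minus the male mean, with a 95% Welch confidence interval. Every animal's value will be displayed.

The outcome will be reported as mpeg1-positive microglia and macrophages per 100 µm, without any claim about their origin. An interval that includes zero will be interpreted according to its width and will not be taken as proof that the sexes are equal.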